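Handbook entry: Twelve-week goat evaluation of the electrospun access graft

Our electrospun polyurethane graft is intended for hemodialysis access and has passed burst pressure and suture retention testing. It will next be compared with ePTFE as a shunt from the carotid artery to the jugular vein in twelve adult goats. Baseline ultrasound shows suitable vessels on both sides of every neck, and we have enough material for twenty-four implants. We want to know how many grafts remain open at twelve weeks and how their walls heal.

1. **Implant one graft per goat and preserve the opposite jugular.** This step matters most. Pairing materials within a goat would save animals, but either material can provoke stenosis near the venous anastomosis. Both jugulars can then narrow within about four weeks, and if collateral veins cannot drain the head, brain edema can cost the animal its life. Sham-operate the other side only if you need a surgical control.

2. **Randomize material and side.** Give each material six goats, three left and three right, so that side cannot masquerade as a material effect. Treat this as a feasibility study, since comparing patency takes more animals.

3. **Stage any unavoidable bilateral work.** Agree on neurological humane endpoints and follow a small first cohort beyond four weeks, so that trouble appears before the rest are committed. To finish with n goats, enroll n/(1 − p), provisionally setting the loss fraction p at one third. Finishing with twelve would take eighteen.

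4. **Scan both outflow veins and the graft weekly.** Narrowing on both sides threatens the brain before it threatens patency. It requires prompt veterinary review and more frequent checks, even in a lively goat with good graft flow.

5. **Treat head swelling, dullness, head pressing, ataxia, blindness or seizures as emergencies.** Edema can develop while the grafts are still open.

6. **Section the venous anastomosis and outflow vein.** Neointimal hyperplasia can close a graft without thrombosis. After any early death, also examine the brain for edema.

7. **Recalculate patency with every implant included.** Goats lost to stenosis are not missing at random, so omitting them inflates the figure.

The evidence is thin, and results differ between labs. These precautions are untested and will not prevent stenosis in the grafted vein. Check the risk against our own scans and necropsies, and revise p accordingly.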